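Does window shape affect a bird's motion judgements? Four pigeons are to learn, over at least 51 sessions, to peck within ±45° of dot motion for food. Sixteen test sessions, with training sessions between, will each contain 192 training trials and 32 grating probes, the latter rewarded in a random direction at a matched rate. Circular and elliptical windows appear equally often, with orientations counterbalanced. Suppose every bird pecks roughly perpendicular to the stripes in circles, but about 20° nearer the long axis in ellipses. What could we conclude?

Let's follow the direction signal from the screen to the peck. Inside the window, a drifting grating specifies only motion perpendicular to its stripes. At the boundary, the stripe ends supply further signals. These balance in a circle, but favour the long axis in an oblique ellipse. We therefore have a sensible source for the shift, and the circles show that the birds transfer their dot training to gratings.

Next, the signal becomes a choice, and we should ask whether reward could redirect it. To teach a 20° shift, food would have to favour pecks towards the long axis. Probe rewards are random in direction and matched in rate, so they offer no such lesson. They might make responses noisier, but probes are only one trial in seven, and ordinary training continues throughout. Counterbalancing likewise cancels any fixed preference for part of the screen.

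Could the outline simply attract pecks to its ends, bypassing motion? We cannot strictly exclude a contribution, but it would need to be substantial in all four birds, after at least 51 sessions in which motion determined food. Following shape alone would also send pecks to either end of the ellipse, whereas we have a moderate deflection from the grating's direction. An effect on motion processing is the likelier explanation. Each bird supplies 512 probes, about 256 per shape, so the peck distributions can readily show whether the shift is typical of individual trials.

We can conclude that window shape influences these pigeons' motion judgements, pulling reported direction about 20° towards the long axis. That is the pattern expected from the barber-pole illusion, and it suggests that the birds combine boundary information with motion inside the window. It does not identify the neural mechanism or show that their experience matches ours.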